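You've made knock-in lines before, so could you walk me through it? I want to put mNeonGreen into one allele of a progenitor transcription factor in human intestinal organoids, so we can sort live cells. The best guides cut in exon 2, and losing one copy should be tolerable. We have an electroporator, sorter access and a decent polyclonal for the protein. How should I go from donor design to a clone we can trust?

I haven't made lines myself, but I'd use Cas9 RNP and a selectable plasmid donor. Your main risk is an indel in the second allele, turning a tolerable heterozygote into a knockout. If you find a workable guide near the stop codon, a C-terminal P2A-mNeonGreen avoids most of that risk.

For exon 2, confirm that the relevant isoforms include it, and sequence your line for SNPs, ideally finding one that allows allele-specific cutting. Insert P2A-mNeonGreen-NLS, a stop and a polyA signal in frame within about 10 bp of the cut, followed by floxed PGK-puromycin resistance. Use 600 to 1,000 bp arms and destroy the guide site in the donor.

Test two or three guides first. Electroporate about 500,000 cells as small clusters in BTXpress or Opti-MEM, starting with 10 µg donor and 50 to 100 pmol RNP. Include a lower RNP dose to spare the second allele, and a GFP plasmid to check delivery. Keep 10 µM Y-27632 on from two days before through recovery. After five days, select with puromycin, typically 1 to 2 µg/mL, guided by a kill curve. Pick 24 to 48 organoids and subclone the best from single cells. If HDR fails, try CRISPR-HOT, which uses end joining.

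Sequence both junctions using primers outside the arms, and sequence the untargeted allele. Look for a retained heterozygous SNP, and use ddPCR to exclude extra donor copies or deletions. Remove the cassette with transient Cre, check karyotype and top off-targets, and bank two or three independent clones.

Finally, compare growth and differentiation with the parental line, and test sorted fractions by qPCR and staining. The targeted allele still makes the native residues upstream of the insertion, so your polyclonal may detect that fragment and make agreement look falsely good. Compare those residues with its immunogen, and look for cytoplasmic staining that parental organoids lack. If the sequences overlap or the staining differs, use an antibody against a region downstream of the insertion, or check that an independent progenitor marker overlaps with mNeonGreen in your clone as it does with the factor in parental organoids. Place qPCR primers across the insertion site to read only the intact allele. Since mNeonGreen can outlast the factor, use a differentiation time course to set your sorting gate.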